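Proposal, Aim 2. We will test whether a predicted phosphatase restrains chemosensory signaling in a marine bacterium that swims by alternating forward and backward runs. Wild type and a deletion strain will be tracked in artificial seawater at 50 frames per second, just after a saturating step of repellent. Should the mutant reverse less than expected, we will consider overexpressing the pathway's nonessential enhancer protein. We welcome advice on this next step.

Review. This aim removes an off-switch, applies the strongest available input, and takes the number of transitions as its measure of activity. Transitions can become scarce at either end of a pathway's range, however. A system held firmly on may change state as seldom as one left off.

Without the phosphatase, saturating repellent could put these swimmers at the upper extreme. Adding enhancer would then achieve nothing, and the applicants might decide that the phosphatase is indispensable for generating the signal.

An inversion of this kind occurs in Myxococcus xanthus, where mutants in the inhibitory FrzE receiver go from excessive reversals under mild stimulation to almost none under strong stimulation. Over-signaling is the likely cause, inferred from genetics. A flagellar motor is different machinery, so I raise this as a possibility to test.

I recommend reversing the direction of the fallback. Measure wild type, the mutant and a kinase null at repellent concentrations from zero to saturation, clustering them around half the saturating dose, and allow the fitted curve to fall. If the mutant leads at low concentrations and trails at high ones, delete the enhancer from it, with the enhancer deletion alone as a control. The proposal should state both predictions: renewed reversals at high repellent if signaling was excessive, and no rescue if it was deficient.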